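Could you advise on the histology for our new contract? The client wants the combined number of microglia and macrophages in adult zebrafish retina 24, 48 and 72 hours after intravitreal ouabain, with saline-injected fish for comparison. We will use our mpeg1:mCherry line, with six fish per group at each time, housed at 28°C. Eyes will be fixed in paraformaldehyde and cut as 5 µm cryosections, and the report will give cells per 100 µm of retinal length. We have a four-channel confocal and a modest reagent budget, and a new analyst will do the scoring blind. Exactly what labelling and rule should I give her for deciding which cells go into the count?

The tempting rule is to count every mCherry-positive cell, but that assumes the reporter works equally well in two very different populations. Saline retinas will contain mostly ramified microglia that have had a long time to accumulate mCherry. Ouabain retinas will also contain newly arrived, dividing and debris-laden cells, whose mpeg1 activity and reporter content may be lower. Any such cells that were missed would shrink the very response the client is buying, and bright saline controls would not reveal the loss. Anti-mCherry would amplify weak signal but could not recover cells that lack it.

L-plastin staining avoids dependence on the transgene, at the price of labelling other leukocytes. Neutrophils matter most because they could enter early and preferentially after ouabain, so they need excluding with Mpx. Lymphocytes should be a small contribution within three days, and the reporter would not cleanly remove them anyway, since some adult B cells express mpeg1. Substituting 4C4 would risk omitting recruited macrophages. Two antibodies, mCherry and DAPI fit your four channels.

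Shape also differs between the groups. A 5 µm section cuts a ramified cell into several fragments, while an amoeboid phagocyte may contain several dead neurons' nuclei. Both errors are largely handled by requiring the cell's own intact nucleus. Retinal swelling is less troubling because you report per length, and fixation and temperature are shared and conventional. Six fish per group is reasonable for a large response, with the fish as the unit.

Label with DAPI, anti-L-plastin and anti-Mpx, using different hosts or direct conjugates. Have her count each L-plastin-positive, Mpx-negative cell once, only where its cytoplasm surrounds its own intact nucleus, ignoring fragments and engulfed pyknotic nuclei. Record mCherry, but do not require it. Reporter dropout is an unproven risk, though I am fairly confident this rule gives the safer combined total.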